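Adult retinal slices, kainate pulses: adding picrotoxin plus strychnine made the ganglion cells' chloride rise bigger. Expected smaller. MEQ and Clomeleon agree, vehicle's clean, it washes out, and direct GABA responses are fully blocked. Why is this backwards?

Most likely you've disinhibited the cells, and chloride is entering by another route. Kainate also drives amacrine cells, whose inhibition normally limits ganglion cell depolarization.

1. Greater depolarization and sodium loading could draw chloride through calcium-activated or swelling-activated channels. Check for swelling, and try DIDS or niflumic acid, remembering that both are unselective.
2. Greater activity could raise extracellular potassium, reversing KCC2 or driving NKCC1. Compare 10 µM bumetanide with 10 µM VU0463271.

The quickest test is to voltage clamp a cell near -70 mV while imaging, ideally with gramicidin. If the enhancement disappears, it depends on that cell's depolarization, whereas persistence favors potassium-driven transport. If patching is impractical, lower kainate in the blockers until the calcium response matches control, and see whether the extra chloride rise disappears.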